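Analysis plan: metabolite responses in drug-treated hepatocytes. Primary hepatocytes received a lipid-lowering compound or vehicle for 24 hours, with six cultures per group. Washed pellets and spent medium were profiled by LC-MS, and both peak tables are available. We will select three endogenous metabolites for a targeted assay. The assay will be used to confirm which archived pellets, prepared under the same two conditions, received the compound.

Candidates will be ranked by the size and consistency of their change in pellets.

That ranking would be unreliable if we wanted metabolites that reproduce the compound's effect when added to cells. An active molecule can decline inside cells through export, and a large response can be unrelated to the phenotype. Such a search calls for an inactive related compound and inspection of the raw medium signals. Our assay, however, only has to distinguish dosed pellets from vehicle pellets. A reproducible difference serves that purpose whatever causes it, so neither addition is needed.

We will normalize intensities to protein content, log-transform them, and compare groups using Welch's t-test with a false discovery rate of 5%. Significant metabolites will be ordered by fold change, with preference for strong, cleanly resolved peaks whose ranges do not overlap between groups. Identities will be confirmed with authentic standards. The best three that remain stable in frozen storage will go forward, and their cutoffs will be checked on independent pellets of known treatment.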